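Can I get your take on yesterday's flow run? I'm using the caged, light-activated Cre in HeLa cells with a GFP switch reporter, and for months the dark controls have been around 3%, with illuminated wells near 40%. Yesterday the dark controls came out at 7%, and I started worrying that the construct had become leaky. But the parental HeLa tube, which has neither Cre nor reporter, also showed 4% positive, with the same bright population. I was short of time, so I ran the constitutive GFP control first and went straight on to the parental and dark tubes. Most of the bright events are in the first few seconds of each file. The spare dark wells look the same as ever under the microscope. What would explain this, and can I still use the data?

This looks like carryover from the constitutive GFP tube, and the data are probably usable. Parental cells can't make GFP, the bright events cluster at the start of each file, and your spare wells look normal. The extra 4% in the parental tube also fits the rise from 3% to 7%, so nothing here suggests that the construct has become leakier.

To recover the run:

1. Plot GFP against time for each file, and find where the positive rate settles to a steady level.
2. Set a time gate that excludes the initial burst with some margin, and apply it to every sample, including the illuminated ones.
3. Check that the parental tube falls to near zero and the dark controls to around 3%. If they do, and you still have several thousand live single cells per sample, use the gated values and record the exclusion. Keep your usual GFP threshold.

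Don't simply subtract 4% from everything, because carryover varies between tubes and usually falls with each one. The illuminated values should be affected little, but the dark value matters a lot for fold induction: 40% over 7% is about sixfold, compared with your usual thirteenfold.

If bright events persist throughout the parental file, some GFP cells may have got into the tube itself, through backflow or a shared tip, and time gating won't remove those. In that case, harvest the spare dark wells and fresh parental cells and run them on a cleaned instrument. That's also worth doing if this run is going into a figure on leakiness. I'd only revisit the construct or stray light if those dark wells stay high while the parental cells are clean.

Next time, run parental, dark, illuminated and constitutive GFP samples in that order. After any bright sample, backflush and run water or buffer for 30 to 60 seconds, and let each tube flow for about ten seconds before recording.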